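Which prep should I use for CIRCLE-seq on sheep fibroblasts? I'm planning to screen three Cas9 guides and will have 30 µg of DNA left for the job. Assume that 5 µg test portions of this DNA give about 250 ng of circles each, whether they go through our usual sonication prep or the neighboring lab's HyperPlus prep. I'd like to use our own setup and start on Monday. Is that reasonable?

Yes, go ahead with sonication. Moving to enzymatic fragmentation pays off when sonication returns too few circles from the DNA you can spare and the kit recovers more. Your two preps return the same amount per microgram, so changing would save you no material.

Your recovery is 250 ng out of 5,000 ng, or 5%. A cleavage reaction uses 250 ng of circles, which puts three guides at 15 µg of starting DNA. That is half your stock. You have no need to raise each input to the standard protocol's 25 µg, since your own recovery already tells you how much to use.

Shear and circularize exactly as you normally do. For each guide, digest 250 ng of circles with 90 nM SpCas9 and 90 nM guide in 100 µL of 1× NEB buffer 3, then finish the libraries and sequence each to around 2 million 150 bp paired-end reads. Set out three 5 µg portions and start on Monday.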